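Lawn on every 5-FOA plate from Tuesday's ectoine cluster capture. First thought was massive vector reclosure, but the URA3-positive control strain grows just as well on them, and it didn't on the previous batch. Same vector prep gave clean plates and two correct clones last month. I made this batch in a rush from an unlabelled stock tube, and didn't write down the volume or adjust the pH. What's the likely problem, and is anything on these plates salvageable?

This batch of plates isn't selecting. Vector reclosure can't explain your URA3 control growing, so keep the vector prep.

Most likely there is too little active 5-FOA, because the volume was short or the tube held something weak, degraded or different. The other candidate is pH, since selection weakens sharply above about 4.5. Put a pH strip on a spare plate: a reading near 6 could explain it, while about 4 points to the stock.

Either way, discard the tube and remake the plates from powder at 1 g/L, or your last successful concentration. Add the filter-sterilised 5-FOA once the agar cools to about 55 °C, and follow your usual pH adjustment. Check that the URA3 control fails and a ura3 strain grows on suitably supplemented medium before trusting them.

Real captures may still be buried in the lawn, so a rescue is worth one try. Replica plate onto the new plates, keeping selection for the vector marker, or wash off the cells and plate tenfold dilutions. If the cells are embedded in top agar, mash some in sterile water first. Restreak survivors and PCR both junctions, expecting siblings and some spontaneous ura3 mutants.

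Plate any leftover transformation mix too, and set up a fresh capture as soon as the plates pass, because that may well be quicker.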